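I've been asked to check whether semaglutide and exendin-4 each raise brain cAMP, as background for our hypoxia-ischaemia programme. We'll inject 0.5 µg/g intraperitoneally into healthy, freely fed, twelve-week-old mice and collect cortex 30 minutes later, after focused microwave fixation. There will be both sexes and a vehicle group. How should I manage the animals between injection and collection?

The obvious worry is cAMP changing after death, but microwave fixation stops the enzymes responsible.

What makes me pause is giving two different drugs at one dose. That misleads when the dose is tolerable for one and pushes the other into a side effect that spoils the readout. It can happen in mouse pups after hypoxia-ischaemia, where this much semaglutide, unlike exendin-4, can cause prolonged hypoglycaemia and deaths, probably concealing protection. There I'd measure blood glucose and retest lower with glucose support.

But that needs an animal vulnerable to the fall in glucose. Mine are healthy, fed adults, in which these drugs rarely cause hypoglycaemia, because their stimulation of insulin fades as glucose drops.

So ordinary handling will do. I'll randomise the order, stagger injections to keep each interval at 30 minutes, return the mice to their cages without supplements, and compare each drug with vehicle.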